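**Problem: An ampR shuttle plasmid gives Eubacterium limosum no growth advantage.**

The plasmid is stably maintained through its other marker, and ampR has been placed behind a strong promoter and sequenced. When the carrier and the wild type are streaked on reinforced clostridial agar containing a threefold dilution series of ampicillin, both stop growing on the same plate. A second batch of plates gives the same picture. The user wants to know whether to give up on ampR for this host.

**Action:** Test carbenicillin and broth first. In this species, ampR can fail on ampicillin agar yet protect in liquid and on carbenicillin plates. Streak both strains on carbenicillin at 5, 10, 15, 20, 25 and 35 µg/ml, and titrate each drug separately in broth, starting at 0.5 µg/ml. Choose a dose at which only the carrier grows. Expect a plate window around 15–25 µg/ml, which threefold steps can skip and the customary 50–100 overshoots. Evidence for that range is limited, so confirm it with fresh transformants, a no-DNA control and plasmid PCR.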